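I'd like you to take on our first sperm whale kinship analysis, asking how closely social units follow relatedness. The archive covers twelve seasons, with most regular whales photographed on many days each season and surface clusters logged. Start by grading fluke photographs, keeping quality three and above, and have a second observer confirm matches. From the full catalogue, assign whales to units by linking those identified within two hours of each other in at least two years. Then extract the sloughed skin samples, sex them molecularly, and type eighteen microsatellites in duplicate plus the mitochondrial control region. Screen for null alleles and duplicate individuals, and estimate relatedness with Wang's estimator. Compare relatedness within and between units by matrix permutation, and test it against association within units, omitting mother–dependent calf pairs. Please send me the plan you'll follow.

Does a unit built from twelve pooled seasons describe whales that lived together throughout? Under this rule, links accumulate and never expire. Families that merged late, or often travel apart, could become one unit with many supporting links.

If we changed nothing, the list would look tidy. Yet any such unit would tend to show diluted relatedness, which we would read as units following kinship loosely. Inside it, relatives would associate most, which we would read as individual kin preference when it reflected separate families.

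I will therefore calculate daily association indices and modularity for each well-observed season before fixing units, as your repeated sightings allow. Originally distinct units will stay separate, with any merger dated, while fluctuating subsets will be labelled within one unit. Photograph matching and genotyping will proceed as specified, and I will report both kinship tests with subsets pooled and split.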